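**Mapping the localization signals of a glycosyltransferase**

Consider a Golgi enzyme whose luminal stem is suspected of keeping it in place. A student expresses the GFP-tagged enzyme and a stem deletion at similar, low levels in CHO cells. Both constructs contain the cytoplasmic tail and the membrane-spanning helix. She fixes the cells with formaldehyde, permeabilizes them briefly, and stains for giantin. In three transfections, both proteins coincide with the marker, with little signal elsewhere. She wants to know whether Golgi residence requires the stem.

The membrane-spanning helix is the deciding detail. Both constructs are integral membrane proteins, inserted at the endoplasmic reticulum and carried onward within a bilayer.

Fixed images are risky when a protein binds membranes reversibly from a large cytosolic pool. Processing can drain that pool, making a faint bound remnant look like normal targeting, or it can dislodge the bound protein. The evidence varies between proteins, so anyone studying one of that kind should check it in living cells.

This enzyme has no such pool to lose. If its localization failed, it would be expected in other membranes, such as the endoplasmic reticulum, cell surface or lysosomes. Standard immunofluorescence is therefore appropriate.

The student should acquire unsaturated images with identical settings, subtract background, and measure colocalization with giantin in cells of similar brightness from each transfection. She should also inspect those other compartments. If the numbers bear out what she sees, she can conclude that the deleted stem is unnecessary for steady-state Golgi residence in these cells.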